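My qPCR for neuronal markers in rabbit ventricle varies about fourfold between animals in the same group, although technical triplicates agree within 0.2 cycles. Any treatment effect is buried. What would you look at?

My best bet is tissue sampling. Ventricular nerves are patchy, denser toward the base and epicardium, and concentrated along vessels. Most of their mRNA stays in cell bodies outside the ventricle, so you are measuring a trace signal that one stray intrinsic ganglion can swamp. Tight triplicates only clear the qPCR step.

I'd check these in order:

- Sampling may differ between animals. Take transmural pieces at a fixed position, away from the atrioventricular groove, fat and large coronaries. Powder 100 to 200 mg under liquid nitrogen and extract from an aliquot.
- RNA quality or reverse transcription may vary. Use TRIzol plus a column or a fibrous tissue kit, aim for RIN above 7, and transcribe equal inputs together. A fivefold cDNA dilution should add about 2.3 cycles, and much less suggests inhibition.
- Your reference gene may be moving. Test several, such as HPRT1, YWHAZ and RPL13A, and use the geometric mean of the stable ones.
- Genomic DNA can rival such scarce transcripts. Treat with DNase, use intron-spanning primers, and check that no-RT controls are blank or at least five cycles later.

Start by plotting your existing raw Cq values by animal and extraction batch. If the neuronal markers rise and fall together while the references stay flat, suspect anatomy. If the references move too, suspect preparation or normalization.

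Then extract three separate pieces from each of two high and two low hearts. Fourfold variation within a heart points to sampling or extraction. If each heart keeps its rank, the differences are probably biological, so check sex and age and recalculate your group size. Include stellate ganglion RNA as a positive control.

If your real question is nerve density, I'd switch to TH immunostaining across several levels, supported by a TH western or tissue norepinephrine. For sympathetic gene expression, use the stellates themselves, and start freezing them from every animal now.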